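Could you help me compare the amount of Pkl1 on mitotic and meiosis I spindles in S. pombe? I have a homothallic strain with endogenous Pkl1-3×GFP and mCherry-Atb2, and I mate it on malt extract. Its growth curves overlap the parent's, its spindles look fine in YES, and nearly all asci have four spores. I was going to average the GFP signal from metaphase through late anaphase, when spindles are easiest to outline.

Your GFP signal comes from a spindle that the fusion itself helped build, so any lost activity changes the structure you are measuring. With Pkl1-3×GFP, expect a shorter spindle during a longer meiosis I metaphase, followed by anaphase B microtubule protrusions in essentially all zygotes. Your proposed window covers both affected phases. Mitosis in YES hides the problem, and these spindles usually still yield spores.

Plan to measure at the end of assembly, after confirming that it is normal in your hands.

1. Obtain a matched strain with mCherry-Atb2 and untagged Pkl1. Define protrusions, the visible sign of Pkl1 loss, as a separate score, because pole-to-pole length will miss them.
2. Image both strains in YES mitosis, malt-extract mitosis and meiosis I. Unmated cells dividing on the mating pad provide the second condition. Expect occasional protrusions there, which reveal the medium's contribution.
3. Acquire a stack every minute for three to four hours, and follow each spindle until it breaks down.
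4. Split the length traces into assembly, plateau and anaphase elongation. Within each, compare duration, length, velocity and protrusion frequency between strains. Attribute a defect to the tag only if it exceeds the untagged rate under the same conditions. About twenty cells per group expose large changes, but zero events in n cells still permits a frequency of roughly 3/n.
5. If assembly matches, take the frame one minute before the plateau. Make sum projections, run a line scan along the spindle in both channels, subtract background and integrate. Divide GFP by mCherry, because meiotic spindles contain more tubulin.

Compare that ratio between divisions, and state that a partly functional fusion may not accumulate exactly as native Pkl1 does. Any claim about meiotic metaphase or anaphase needs untagged cells or a different tag. These expectations rest on few constructs, so let your own control decide the final window.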